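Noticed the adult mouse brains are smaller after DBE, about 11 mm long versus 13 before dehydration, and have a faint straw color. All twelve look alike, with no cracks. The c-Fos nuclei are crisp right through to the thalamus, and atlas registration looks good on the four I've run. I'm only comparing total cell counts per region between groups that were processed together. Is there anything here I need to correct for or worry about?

No, this all sounds normal, and there's nothing to correct for in your comparison. Going from 13 to 11 mm is about 15% linear shrinkage, or roughly 40% by volume if it's even, which is within the usual range for solvent clearing. A faint straw color is also typical, and crisp nuclei in the thalamus show that it isn't hurting your imaging.

Shrinkage brings cells closer together without changing how many there are, and registration takes care of the size difference when assigning them to regions. Since the groups were processed together and all twelve look alike, their total counts can be compared directly. It would only matter if you later reported absolute volumes, distances or cells per cubic millimeter.

For the remaining eight, I'd carry on as you are:

1. Keep the acquisition and detection settings the same, and mix the groups across imaging sessions.
2. Glance at the atlas overlay and detected cells for each brain, as you did for the first four.
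3. Store the brains in the dark in full, tightly closed tubes of DBE, since air exposure encourages oxidation and further yellowing.

Note the approximate shrinkage in your methods, and go ahead with the counts.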